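A tight cluster that recurs in every mouse is easily mistaken for a pure population. When cytometrists count innate lymphoid cells with a Rorc reporter, that cluster can be largely T cells, which share the reporter and sometimes display too little receptor to be excluded. Another marker, CD5, exposes them.

Replication cannot reveal a mistaken identity that is repeated in every sample.

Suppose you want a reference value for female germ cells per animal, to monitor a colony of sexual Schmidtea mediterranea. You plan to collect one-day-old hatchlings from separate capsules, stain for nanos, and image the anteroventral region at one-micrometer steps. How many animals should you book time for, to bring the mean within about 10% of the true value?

That calculation assumes that everything bearing one label is the cell you want. When another population bears it too, more samples only narrow the interval around an inflated mean. Your nanos probe is the counterpart of the reporter, and non-germline neighbors would enter as the T cells do. No number of animals would deliver the accuracy you ask for.

About 60% of anteroventral nanos-positive cells at this age lack piwi-1 and are probably somatic, making female counts roughly 2.5 times too large. Dorsolateral male counts escape this. Unlike CD5, the second marker here identifies the cells to keep.

Book a pilot first, with nanos and piwi-1 in separate channels and DAPI. Do not use klf4l instead, as it labels only about 56% of female germ cells. Count nuclei ringed by both signals in individual sections. From those per-animal counts, calculate the coefficient of variation, CV, and plan on about (2 × CV / 0.1)² animals for 95% confidence.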